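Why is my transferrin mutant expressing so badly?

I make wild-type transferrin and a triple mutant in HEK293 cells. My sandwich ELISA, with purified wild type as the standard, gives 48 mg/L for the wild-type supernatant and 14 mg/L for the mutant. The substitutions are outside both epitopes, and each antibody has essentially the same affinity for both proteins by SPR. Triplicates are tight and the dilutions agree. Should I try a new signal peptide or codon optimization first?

Best answer: Hold off on both, because you don't yet know that there is less mutant. Your SPR tested each antibody separately, whereas the ELISA detector must bind protein that is already captured. Capture can change the shape of distant regions, which might affect one variant more. That explanation is unproven, but a gap as big as yours can come entirely from the assay. A constant bias also leaves your triplicates and dilutions looking perfect.

Purify a little of each protein from your HEK293 process, and measure both by A280 with their own extinction coefficients. Titrate them on one plate in mock-transfected supernatant, fit four-parameter logistic curves, and check parallelism. For the mutant, calculate r = concentration read from the wild-type curve / concentration by A280.

Then read mutant samples from the mutant curve, and confirm spike recovery at about five levels over several days. If r is constant across dilutions, your old result becomes 14 / r. An r near 0.3 would erase the gap, while an r near one would justify working on expression.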